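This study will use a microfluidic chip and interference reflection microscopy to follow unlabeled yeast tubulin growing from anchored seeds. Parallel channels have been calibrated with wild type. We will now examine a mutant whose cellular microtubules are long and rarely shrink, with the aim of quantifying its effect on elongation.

Rare shrinkage suggests enhanced assembly, so the calibrated concentrations may make this mutant polymerize in solution. Channels will therefore first carry pure mutant at dilutions reaching far below wild type's growth threshold. If the workable ranges are separate, we will compare fitted slopes of speed against concentration.

Should every dilution fail, we will compare 1:1 mutant–wild-type blends with wild type at equal totals, chosen so that the wild-type half cannot grow alone. Because blending is thinly supported, a control channel will verify that condition. Those rates will describe only the blend.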